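Leaf infection assays are meant to reveal which genes a fungus needs. Grey mould mutants that cope badly with reactive oxygen look almost normal on detached tomato leaves, yet falter on attached leaves of other plants. Cut tomato possibly puts up less oxidative resistance. In general, an undemanding test can make unequal candidates look equal.

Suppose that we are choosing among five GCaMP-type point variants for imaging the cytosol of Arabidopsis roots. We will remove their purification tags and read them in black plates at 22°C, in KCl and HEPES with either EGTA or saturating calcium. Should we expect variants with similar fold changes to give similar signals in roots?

Like the cut leaf, this buffer may ask too little of the candidates. Root cytosol contains free magnesium, which binds calmodulin, and the plate never tests how well each variant tolerates it. Expect optimistic ranges, and suspect that apparent ties could break in the plant.

In GCaMPs, millimolar Mg²⁺ can brighten the calcium-free state severalfold while the saturated state stays put, and a single substitution can change this greatly. The size of the effect for our variants, and which will benefit, must be measured. Unlike the leaf assay, ours has a known missing ingredient that we can simply add.

1. At matched protein concentration, read each variant calcium-free and saturated, with and without 1 mM free Mg²⁺, allowing for chelation.
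2. Rank by saturated divided by calcium-free fluorescence with magnesium present.
3. Check that the order holds from 0.5 to 2 mM.
4. Compare the leaders in roots before discarding any construct.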